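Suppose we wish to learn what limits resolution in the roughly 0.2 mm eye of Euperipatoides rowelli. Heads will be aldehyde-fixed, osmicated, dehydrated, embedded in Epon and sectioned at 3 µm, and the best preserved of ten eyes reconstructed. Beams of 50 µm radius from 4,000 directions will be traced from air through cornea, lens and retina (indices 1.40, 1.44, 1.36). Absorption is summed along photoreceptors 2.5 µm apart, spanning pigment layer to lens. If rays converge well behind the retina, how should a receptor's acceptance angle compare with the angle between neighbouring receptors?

The rays are traced through a reconstruction of fixed, embedded and sectioned tissue, so small dimples in the cornea, lens or pigment layer could enter the model as though they were real anatomy. A dimple in a refracting surface would deflect the rays crossing it, and one in the pigment would shorten or lengthen a few absorption paths. Whether that matters depends on how far apart the two angles are.

The angle between neighbouring receptors is their spacing divided by their distance from the nodal point. Taking that distance as roughly 100 µm in an eye this size, 2.5 µm corresponds to about 1.4°. The acceptance angle depends on how widely light from one direction spreads across the retina. A beam that enters 100 µm wide and converges well behind the retina might still be roughly 40 to 70 µm wide where it is absorbed, covering some 15 to 30 receptor spacings. Each receptor therefore collects light over a few tens of degrees. Because the receptors run all the way from pigment layer to lens, oblique rays also cross several of them, adding to the blur.

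To close that gap, the dimples would have to be responsible for nearly all the blur. Small, irregular dents affect only parts of the beam and leave the overall curvature, which sets the focus, almost unchanged. They could make individual sensitivity profiles ragged, but would not overturn a difference this large, particularly in the best preserved of ten eyes.

The acceptance angle should thus be at least about ten times the angle between receptors, roughly 20 to 40° against 1 to 2°. Neighbouring receptors see almost the same patch of the world, and resolution is limited by blur from the underfocused optics and thick retina, leaving the animal with only coarse spatial vision.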